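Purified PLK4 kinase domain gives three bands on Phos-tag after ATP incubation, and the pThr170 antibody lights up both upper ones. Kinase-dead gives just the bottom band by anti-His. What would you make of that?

That looks like normal PLK4 autophosphorylation at more than one site. The bottom band is probably unphosphorylated, and the top one likely carries more phosphate than the middle one. Both upper bands may well contain pThr170, though the antibody could also be binding other autophosphorylated sites. The unshifted kinase-dead protein supports the shifts coming from PLK4's own activity, but it loses every site at once, so it can't identify the residue.

I wouldn't label them as zero, one and two phosphates yet, because Phos-tag mobility depends on position as well as number. Nor does this show that Thr170 is modified first. To take it further:

1. Treat with lambda phosphatase, which should collapse everything into the bottom band. Include an untreated no-ATP sample, since PLK4 made in E. coli usually arrives already phosphorylated.
2. Dephosphorylate, remove or inhibit the phosphatase, and sample at 0, 2, 5, 15, 30 and 60 minutes after adding ATP. The middle band appearing before the top one would suggest stepwise phosphorylation.
3. Use intact mass to count phosphates, and peptide mapping if you need the sites. T170A, run beside wild type and kinase-dead, checks antibody specificity. If it still lights up, the antibody isn't site-specific here. T170A also lowers activity, so a blank is only convincing if the mutant still shows shifted bands by anti-His.

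Quantify the band proportions by Coomassie or anti-His. For blots, soak the gel in transfer buffer with 1 to 10 mM EDTA, then without, because phosphorylated forms otherwise transfer poorly.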